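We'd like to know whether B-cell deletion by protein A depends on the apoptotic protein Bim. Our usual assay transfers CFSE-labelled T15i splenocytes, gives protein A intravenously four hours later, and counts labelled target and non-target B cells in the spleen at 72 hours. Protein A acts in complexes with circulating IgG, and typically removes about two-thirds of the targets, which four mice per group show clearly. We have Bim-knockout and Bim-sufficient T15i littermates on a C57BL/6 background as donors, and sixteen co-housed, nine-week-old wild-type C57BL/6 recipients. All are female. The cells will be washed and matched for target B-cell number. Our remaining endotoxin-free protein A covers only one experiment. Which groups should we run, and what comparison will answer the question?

The question is whether protein A removes fewer target cells when those cells lack Bim. There are two donor genotypes and sixteen recipients, and four mice per group normally show the deletion clearly. Bim-deficient B cells may survive transfer better regardless of treatment, so each genotype needs its own untreated baseline.

Protein A needs circulating IgG, and Bim-knockout donors may have abnormal antibody levels. However, the cells are washed and all recipients are wild type, so every group should have a comparable IgG supply. The same arrangement confines Bim deficiency to the transferred cells. Rejection is unlikely to matter over 72 hours with female donors and recipients on the same background.

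Knockout spleens may contain different proportions of B-cell subsets. Matching target numbers and using genotype-specific baselines handles much of this, although I would interpret a small difference cautiously. Labelled non-target B cells correct for injection and recovery within each mouse. Surviving targets might divide and dilute their CFSE, but a few divisions should leave them distinguishable from host cells.

Extra doses or time points would thin the groups and spend scarce protein A. Four per group should reveal a large rescue from a two-thirds loss, although a modest contribution could remain unresolved.

I would randomly assign four recipients each to Bim-sufficient cells with vehicle, Bim-sufficient cells with protein A, knockout cells with vehicle, and knockout cells with protein A, keeping the usual schedule. The deciding comparison is the treatment-induced fall in the labelled target to non-target ratio between genotypes, tested as the genotype-by-treatment interaction on log ratios. Abolished deletion would indicate Bim dependence, reduced deletion a partial contribution, and similar deletion that Bim is not required. My one check is that the Bim-sufficient cells show roughly their usual loss. I am confident this design will answer whether Bim has a major role.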